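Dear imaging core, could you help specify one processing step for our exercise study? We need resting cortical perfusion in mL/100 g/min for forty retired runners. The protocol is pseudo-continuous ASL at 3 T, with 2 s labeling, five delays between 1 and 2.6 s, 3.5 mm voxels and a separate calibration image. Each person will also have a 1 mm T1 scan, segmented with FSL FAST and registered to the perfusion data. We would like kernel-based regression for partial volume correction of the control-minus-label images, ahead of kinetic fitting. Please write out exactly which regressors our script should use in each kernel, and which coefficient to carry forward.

The usual model for difference images contains gray and white matter fractions only, because CSF is not perfused. I need to decide whether the space FAST calls CSF really contributes no label here.

What besides cortical perfusion could brighten a voxel at the cortical surface? Pial arteries run through the sulci, and FAST has no vessel class, so much of their volume will be counted as CSF. At delays near 1 s they can still hold labeled blood, especially in older people with slower transit. Some labeled water can also exchange into CSF, where the long T1 preserves it at later delays. Since sulcal CSF lies beside gray matter, a two-column fit would probably assign much of this signal to cortex. That bias could vary with sulcal width, and it would vary with delay, distorting the kinetic fit.

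Could an extra column erase real perfusion instead? If CSF contributes nothing, its coefficient should average about zero, and I mainly pay in variance. Gray matter and CSF fractions are correlated, but 3.5 mm voxels across folded cortex should usually offer enough variety to separate them. Registration errors affect either model, and the calibration image only sets the scale, so neither argues for omitting the column.

I am fairly confident that three regressors are the safer choice, though unsure how large the correction will be. At each delay, in a kernel of about 5 by 5 by 1 voxels, I would fit ΔM = pGM × bGM + pWM × bWM + pCSF × bCSF, using FAST's partial volume fractions averaged into ASL space. There should be no intercept, because the fractions sum to one within the brain. I would drop any column that is essentially empty and reject kernels that remain ill conditioned. Carry bGM forward to kinetic fitting and calibration, without dividing by gray matter fraction again, and treat bCSF as a nuisance term.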